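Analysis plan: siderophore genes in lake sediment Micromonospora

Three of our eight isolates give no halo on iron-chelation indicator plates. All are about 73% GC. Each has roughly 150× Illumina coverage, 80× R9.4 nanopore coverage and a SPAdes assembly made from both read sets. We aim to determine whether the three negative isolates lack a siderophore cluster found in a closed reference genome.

Presence will be scored using independent long-read assemblies. Hybrid SPAdes inherits gaps from its short-read graph, so at this GC content it can omit entire clusters despite ample coverage.

1. We will assemble each nanopore set with Canu, subsampling to confirm that length and contiguity plateau.
2. We will correct indels with Illumina reads in Pilon, distrusting frameshifts wherever those reads do not map uniquely.
3. We will align each assembly pair, exclude contaminants and duplicated ends, and report (long-read length − hybrid length) / hybrid length.
4. Both versions will be annotated and compared by nucleotide alignment, because frameshifts conceal protein matches. Split and contig-end clusters will be flagged.
5. Raw long reads will be mapped to the reference. Coverage throughout the cluster will indicate presence.

"Absent" will require no cluster in the long-read assembly and no cluster-specific coverage, ideally with reads joining the flanks. Other negatives will be "not detected" by the named assembler.

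Omissions could exceed a tenth of a genome, but evidence is limited and varies between laboratories. Step 3 will check each isolate.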